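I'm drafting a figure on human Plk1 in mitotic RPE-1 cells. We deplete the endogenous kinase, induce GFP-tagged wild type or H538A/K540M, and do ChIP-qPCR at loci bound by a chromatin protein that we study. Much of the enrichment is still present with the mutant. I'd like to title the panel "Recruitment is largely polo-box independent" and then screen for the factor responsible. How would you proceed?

That title could mistake weakened docking for independence, and send you screening for a factor that does not exist. H538A/K540M removes the phosphate contacts but spares the peptide-binding cleft. Its yeast counterpart retains half or more of its occupancy at cohesin, while cleft mutants retain almost none.

First make W414F/V415A/L427A, the equivalent of Cdc5 W517F/V518A/L530A. Assay it beside your existing lines with equal expression and depletion, since the yeast pattern may not hold for your partner. Start the screen only if enrichment above untagged background also survives the cleft mutations.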